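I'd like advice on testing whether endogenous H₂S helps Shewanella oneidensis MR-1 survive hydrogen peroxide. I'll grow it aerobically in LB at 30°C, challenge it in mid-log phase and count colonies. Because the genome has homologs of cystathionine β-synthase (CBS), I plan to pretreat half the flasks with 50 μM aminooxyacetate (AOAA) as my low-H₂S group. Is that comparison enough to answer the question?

Your intended low-H₂S group will release more H₂S. That is what 50 μM AOAA does to MR-1 under your conditions, so you could read the survival data backwards. The strain's CBS homologs are annotated as cysteine synthases, enzymes that normally consume sulfide. AOAA probably blocks that consumption by CysK.

Before adding any peroxide, grow flasks with and without AOAA in parallel and measure H₂S by methylene blue or lead acetate. Express it per unit of cell density, and stay below saturation so that the increase can register. Treat a repeatable rise as real.

To interpret it, you can measure wild type, a cysK deletion and the complemented mutant together. Deleting cysK raises H₂S substantially, and restoring it reverses the rise. This shows that the gene limits net release, though it doesn't reveal what AOAA acts on. The drug inhibits many pyridoxal phosphate enzymes, so don't credit its effects to CBS.

Take those three strains into the peroxide challenge, and label every group by the H₂S you actually measure.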